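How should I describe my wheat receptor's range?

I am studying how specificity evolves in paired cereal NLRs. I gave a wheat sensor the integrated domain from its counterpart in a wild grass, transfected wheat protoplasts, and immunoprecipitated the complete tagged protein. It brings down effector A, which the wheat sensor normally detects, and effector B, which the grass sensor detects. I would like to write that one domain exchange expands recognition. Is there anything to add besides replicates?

Yes. You need a sensor with no integrated domain and an activation assay. Nearly all of your hybrid is the wheat protein, and A might cling to that portion, perhaps through a bridging protein, without turning it on. Replicates would faithfully reproduce that band even if recognition of A were gone.

Clone the deletion first by fusing the sequences on either side of the domain. In future projects, make it alongside the hybrid. Use a trial transfection and input blot to adjust plasmid amounts until A and B accumulate comparably. Then run six combinations together: wheat sensor, hybrid and deletion, each with A and with B. Keep the deletion even if you reduce A considerably, because the association can outlast dilution.

Give the B interaction its own negative control, a stable protein that you have shown does not bind the grass domain in vitro. A few interface substitutions may leave binding intact, so test any mutant before relying on it. Also purify the grass domain and measure its binding to A and B by analytical gel filtration or calorimetry.

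Next, ask whether the hybrid fires. Coexpress it with its helper and each effector, and measure death, for example as loss of a cotransfected luciferase signal. Include samples lacking effector and samples lacking helper. If the cells die without an effector, try a different helper allele.

Write "expanded" only if both effectors activate the hybrid. Write "switched" if only B does. In that case, an A band that remains with the deletion, without binding to the purified grass domain, indicates an unproductive contact elsewhere. A B band gained with the grass domain and backed by direct binding is still useful evidence.

This behavior is known from only a couple of rice receptors, and the contact's site and strength are unsettled. Your deletion will tell you whether wheat shares it.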